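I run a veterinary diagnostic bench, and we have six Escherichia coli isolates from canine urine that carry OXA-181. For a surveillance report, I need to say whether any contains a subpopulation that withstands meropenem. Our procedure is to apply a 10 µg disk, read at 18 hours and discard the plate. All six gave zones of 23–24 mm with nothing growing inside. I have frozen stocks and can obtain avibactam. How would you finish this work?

OXA-181 is the detail that matters, because it belongs to the OXA-48-like family. Producers can show a wide, spotless zone overnight while harboring survivors that become visible only on the second day. Your plates were discarded before that could happen, so enter all six as undetermined and repeat them.

1. Prepare fresh Mueller–Hinton lawns of each isolate and a susceptible strain, such as E. coli ATCC 25922. Apply a 10 µg meropenem disk and, well apart, one containing 10 µg meropenem plus 5 µg avibactam.
2. After 18–20 hours at 37 °C, measure the zones, count any colonies within them and take pictures. Assign susceptibility categories from these diameters alone.
3. Put every plate back until it has had 40 hours altogether, then search the zones with the pictures beside you. This is the essential change to your procedure.
4. Confirm that the susceptible strain's zone remains empty, and redo the batch if it does not. An empty zone makes it unlikely that fading drug alone explains late colonies.
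5. Compare the two disks. Colonies that are missing where avibactam is present point to enzyme-dependent growth, even if the zone hardly widens. This check does not apply to an isolate that also makes a metallo-beta-lactamase, such as NDM.
6. Score discrete E. coli colonies at either time as positive, noting when they emerged. Reserve screen-negative for zones still empty at 40 hours, and report any isolate with no zone as resistant.
7. Promptly compare the minimum inhibitory concentrations of inner colonies and their parents, before resistance can fade, and confirm by population analysis profiling. Local enzymatic drug breakdown could also let colonies through.

Give the incubation time and carbapenemase result separately in your report. Add that the timing rests on limited evidence, and that cells rarer than roughly one in 100,000 may go undetected.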